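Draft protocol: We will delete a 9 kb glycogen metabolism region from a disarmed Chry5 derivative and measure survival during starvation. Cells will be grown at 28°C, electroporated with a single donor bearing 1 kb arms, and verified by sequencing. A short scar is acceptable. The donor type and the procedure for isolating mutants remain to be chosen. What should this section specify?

Comments: The open choice determines how long the host has to recombine with incoming DNA. A transient donor allows little time, and no downstream screen can recover a crossover that never occurred. Chry5 can yield none with suicide vectors, for undetermined reasons, so the default could leave you with no mutant to starve. A replicating donor has limited but relevant support.

1. Place FRT-flanked spectinomycin resistance and sfGFP between the arms, on borderless pVS1 carrying sacB, another resistance gene and eforRed.
2. Check the parent's sensitivity, then select transformants on 100 µg/mL spectinomycin.
3. Culture about eight separately overnight without antibiotics.
4. Plate on M9 with spectinomycin and 10% sucrose, and restreak green colonies lacking red.
5. Confirm replacement with primers outside both arms, excise with Flp, verify loss of the Flp plasmid, and sequence.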